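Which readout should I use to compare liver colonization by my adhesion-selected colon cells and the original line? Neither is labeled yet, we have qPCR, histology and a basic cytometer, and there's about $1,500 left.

Assuming these are human cells in mice, I'd use human Alu qPCR on liver DNA, backed by histology. It's sensitive and avoids labeling, which could alter your selected population.

1. Harvest at one time point, weigh the livers and count surface nodules blinded.
2. Fix the same lobe from each mouse for H&E, which distinguishes more colonies from bigger ones.
3. Homogenize all the remaining liver, because deposits are patchy.
4. Run about 50 ng of DNA in triplicate, normalized to a mouse gene, against standards of each line spiked into mouse liver. Include uninjected liver and water, since human DNA contamination sets the background.

If the selected line is uncloned, leftover parental-like cells could form its colonies. Before injecting, check whether DNA content distinguishes them on your cytometer. If so, compare their share of the inoculum and of nodules sampled before fixing. Without a marker, attribute colonization only to the line as a whole.

Allow roughly $500 for qPCR and $600 for histology. If the cells are murine, use tumor area on step sections instead. Luciferase is only worthwhile for a time course with a borrowed imager.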